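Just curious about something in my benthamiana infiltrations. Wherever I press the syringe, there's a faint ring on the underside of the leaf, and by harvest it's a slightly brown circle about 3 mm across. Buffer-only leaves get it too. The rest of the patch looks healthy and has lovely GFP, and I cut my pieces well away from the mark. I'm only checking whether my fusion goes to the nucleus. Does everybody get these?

Yes, nearly everybody gets them, and nothing is wrong. The rim of the syringe bruises the cells it presses against, and they brown over the next couple of days as their phenolics oxidise. A 3 mm circle matches the nozzle, and seeing it with buffer alone tells you that it isn't caused by the Agrobacterium or your fusion. With a healthy patch and pieces cut well away from the mark, it won't affect your localisation.

If you'd like fainter rings, use a 1 mL needleless syringe, support the other side of the leaf with a gloved fingertip, and press only hard enough to seal. Push the plunger slowly and avoid twisting. Leaves usually take liquid most easily when the plants have been in the light for a few hours and the stomata are open. For a stubborn leaf, a tiny nick with a needle lets it in with much less force.

Keep avoiding the mark when you image, because damaged cells autofluoresce and can look convincingly green in the GFP channel. A piece of your buffer-only leaf, viewed at the same settings, will show you the background.

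For the nuclear question itself, remember that free GFP enters the nucleus too, so it makes a useful comparison. It should light up both the nucleus and the thin layer of cytoplasm around the cell edge, whereas a nuclear-targeted fusion will usually be strongly concentrated in the nucleus. A co-infiltrated red nuclear marker or DAPI will confirm the position for a figure. If your fusion looks just like free GFP, an anti-GFP western will tell you whether the tag is being cleaved off. Otherwise, carry on as you are.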